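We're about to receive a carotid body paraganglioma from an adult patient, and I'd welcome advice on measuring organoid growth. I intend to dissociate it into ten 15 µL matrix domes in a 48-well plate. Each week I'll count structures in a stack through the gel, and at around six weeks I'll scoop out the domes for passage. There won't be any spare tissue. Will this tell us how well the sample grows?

What catches my eye is that both your counting and your collection stop at the gel's edge. In a related tumour, adult adrenal pheochromocytoma, first platings produce organoids outside the dome, often with a dense cluster inside. This hasn't been shown for paraganglioma, but with irreplaceable tissue you should find out where yours grows.

Choose three wells and image their full width at 4×, including the floor and all levels of the gel. Begin at seeding, noting the dome boundary and existing clumps, and repeat weekly up to passage. Score new organoids on each side of that boundary with the same size criterion, and score clusters apart. While you wait, remove medium gently from clear areas and look through it before disposal.

If growth stays within the boundary throughout, dome imaging suits this patient's first plating. If any arises beyond it, image all ten wells in full. In that event, or if you can't fit in the scans, save the medium, rinse the floor, dissolve the dome, and keep organoids and clusters together.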